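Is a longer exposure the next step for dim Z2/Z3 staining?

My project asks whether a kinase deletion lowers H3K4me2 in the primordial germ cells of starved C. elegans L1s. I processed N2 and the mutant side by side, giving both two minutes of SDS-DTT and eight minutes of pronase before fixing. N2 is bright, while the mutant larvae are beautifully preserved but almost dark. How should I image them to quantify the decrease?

Repeat the digestion first, because intact, dark larvae may never have admitted antibody. Eight minutes opens some strains, but others with apparently normal cuticles take 15–30, and a rare one holds out beyond that. Those figures are one lab's experience, so watch your own tubes. Sample 1–2 µL of each every few minutes, and quench individually as soon as fragments and single cells, like dust at 100×, become more common. Then confirm that somatic nuclei stain. If the mutant is still whole after 30 minutes, count its darkness as a technical failure.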